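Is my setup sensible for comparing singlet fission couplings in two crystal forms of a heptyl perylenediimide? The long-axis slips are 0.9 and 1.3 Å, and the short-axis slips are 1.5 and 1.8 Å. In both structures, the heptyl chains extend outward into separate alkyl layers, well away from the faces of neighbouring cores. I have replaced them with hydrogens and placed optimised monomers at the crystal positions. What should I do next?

Your setup is reasonable, so carry on with the hydrogen caps.

They cause trouble when the discarded chain lies over the neighbour's π core. In perylenediimides, the warning geometry is a long-axis slip near 3 Å together with a short-axis slip near 0.4 Å. There, the coupling can be wrong by up to about twofold, and you would keep at least ethyl. Your chains point away into their own layers, so trimming removes no such contact and gives you no reason to enlarge the model.

The usual calculation goes like this.

1. Keep the slips and interplanar distance of each crystal exactly, because the coupling is sensitive to the position of the cores.
2. Calculate the capped monomer in its ground state, lowest excited singlet, lowest triplet, cation and anion. CASSCF(8,8) is a sensible first choice.
3. Assemble the dimer's singlet excitations, its singlet-coupled triplet pair and its two charge-transfer configurations.
4. Mix both charge-transfer configurations into the singlet excitations to make the initial states. Separately, mix them into the triplet pair to make the final state. Spend your care here, because this commonly boosts the coupling around tenfold.
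5. Compute V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Here H denotes Hamiltonian elements, S denotes overlap, and i and f label the initial and final states. Repeat for each exciton combination, as looking only at the bright one can miss the stronger channel.
6. Compare the two forms. If you also want rates, compare V² exp(−ΔE/2kT), where ΔE is the energy of the triplet pair less that of the singlet. Include dynamic correlation in those energies, for which hydrogen caps are also suitable.

Report the couplings as approximate. A gap of only a few meV is effectively a tie, while one comfortably above roughly 10 meV is unlikely to come from your caps.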